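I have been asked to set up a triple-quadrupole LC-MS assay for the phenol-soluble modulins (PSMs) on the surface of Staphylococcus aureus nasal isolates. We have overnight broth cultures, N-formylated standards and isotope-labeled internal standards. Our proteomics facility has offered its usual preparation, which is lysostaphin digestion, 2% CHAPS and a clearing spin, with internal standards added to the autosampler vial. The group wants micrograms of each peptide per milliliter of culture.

My first concern is what reaches the vial. Digesting cells before CHAPS extraction releases more protein but recovers less PSM than washing them intact. These amphipathic peptides may stick to liberated proteins or lipids and leave with the debris. A mass spectrometer cannot count what I have discarded, and a standard added to the vial cannot correct an earlier loss. I will therefore leave out the digestion.

1. I will pellet 5 ml of culture and keep the medium for separate analysis, since it usually holds most of the recovered PSM.
2. I will vortex the intact cells for 10 minutes in 300 µl of 6 M guanidine hydrochloride, then spin at about 20,000g for 5 minutes.
3. I will dry the supernatant, extract it with 1 ml of 40% acetonitrile and centrifuge. Then I will dry 800 µl, redissolve it in 300 µl of water and clarify it.
4. I will separate the peptides by reversed phase, diverting the salt front to waste, and calibrate against the N-formylated standards, using the labeled peptides to correct for ion suppression.
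5. I will divide the mass on column by the culture equivalent injected. For 10 µl, that is 5 ml × 0.8 × 10/300, or 0.133 ml.

To check for breakage, I will run equal cell equivalents of wash and lysate on SDS-PAGE. The wash should have fewer bands.

The adsorption explanation is untested, and I do not know how large the loss is in these isolates. I can find out by splitting a pellet into intact and lysed portions, each with and without a known spike added before centrifugation. Recovery is (spiked result − unspiked result) / amount added.

My report will say "extractable surface PSM". Any number from the facility's lysate will not be labeled as a total.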